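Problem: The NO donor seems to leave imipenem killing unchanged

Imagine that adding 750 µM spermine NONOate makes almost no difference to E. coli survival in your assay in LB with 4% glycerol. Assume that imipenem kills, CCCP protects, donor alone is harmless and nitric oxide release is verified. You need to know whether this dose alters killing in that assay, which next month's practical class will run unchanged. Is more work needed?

No. Rich broth can mislead when you ask whether NO can protect a strain at all, because a dose that barely helps there can save most cells in minimal glucose medium. Your question concerns the broth assay itself, and your controls support the negative.

Divide final by starting counts and compare imipenem survival with and without donor as usual. Record that 750 µM donor does not appreciably alter killing in LB with 4% glycerol, and go ahead with the class protocol.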